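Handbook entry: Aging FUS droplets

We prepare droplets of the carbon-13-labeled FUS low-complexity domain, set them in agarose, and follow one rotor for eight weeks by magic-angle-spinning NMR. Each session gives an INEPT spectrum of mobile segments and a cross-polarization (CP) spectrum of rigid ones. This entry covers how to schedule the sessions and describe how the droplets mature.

Give INEPT and CP separate expected curves. Uniform stiffening would make INEPT decay, but droplets can grow a solid shell around a liquid interior. Over weeks, INEPT can rise and sharpen despite accumulated solid, probably because the remaining liquid protein tumbles faster.

1. Allow for an INEPT dip of roughly a tenth, followed by a rise. A fit that forces decay could get the direction wrong.
2. Record both spectra immediately after packing and repeatedly for two days. Solid can appear within hours, so the first point is not a solid-free baseline.
3. Fit the two early slopes separately. They need not balance, possibly because solid forms from protein whose intermediate motion hides it from both experiments.
4. Keep booking sessions after CP plateaus, because INEPT may continue climbing. Allow about 10% intensity uncertainty between sessions.
5. Compare integrals and linewidths, since narrowing and newly resolved J multiplets suggest faster motion. Measure the proton and carbon transverse relaxation times, T2H and T2C. Divide the INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays, to estimate the relative mobile population. Longer T2 can outweigh a loss of mobile protein, so raw growth does not prove that solid has dissolved.
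6. Run gels on supernatants of parallel aged samples and confirm that droplets persist. Fragments suggest proteolysis, and a strengthening intact band suggests dissolution. Either could also sharpen lines.
7. Record the sample geometry. A bulk condensed phase may show little dip, a smaller rise, and slower CP growth, plausibly because it has less surface, although agarose may also matter.

Support for this pattern is narrow, and results differ among labs. It may fail where droplets solidify throughout or RNA suppresses aging, so establish its presence, size, and timing from your own series.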